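# Designing targets for RecA strand exchange in tethered particle assays

## Blunt duplexes react poorly

In force-free assays with E. coli RecA, short, anchored blunt duplexes give about a third as many stable tethers as targets with single-stranded tails at pH 6.5. At pH 7.5, expect almost none from blunt targets, though this rests on bench experience. Tailed targets turn roughly 10–20% of encounters into stable tethers at either pH.

That capture requires RecA, homology and either ATP or ATPγS. Why tails help hasn't been shown. They may ease invasion and relieve torsion, or RecA may anneal the invading strand to a tail, bypassing initiation within intact duplex.

## Build a two-tailed target

1. Design a 5′-digoxigenin anchor strand complementary to a 5′-biotin invading strand. Pair a shorter outgoing strand with the anchor's middle, leaving 35–40 nucleotides exposed at each end.
2. Make each strand by PCR, using a 5′-phosphorylated primer for the unwanted strand. Digest 10 µg with 50 U lambda exonuclease in 100 µL for 3–4 hours at 37°C.
3. Gel-purify the strands, anneal the anchor and outgoing strands, and gel-purify again. Apply below 1 nM to a BSA-blocked anti-digoxigenin surface.
4. Preform filaments for 30 minutes at 37°C in pH 7.5 Tris, with 2 µM RecA, 0.5–1 nM invading strand, 300 pM streptavidin beads (200 nm), 10 mM magnesium acetate, 2 mM ATP and ATP regeneration.

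## Stable tethers overcount products

Record for 15 minutes, then wash without RecA or nucleotide. Efficiency is wash-resistant tethers divided by all encounters lasting over 200 ms. For tailed targets at pH 7.5, expect a background of 1–3%, or about 5% with ATPγS.

Count as products only tethers whose Brownian motion matches a full-duplex standard, about two thirds on tailed targets. With ATPγS, first strip bound RecA with 0.025% SDS. A bead on the outgoing strand instead reports displacement through its release.

## Compare ends in your buffer

Score about 200 encounters each on blunt and tailed targets, with and without RecA. If blunt targets yield enough products above background, keep them. If only tailed targets do, use tails. If neither does, check the filaments and try pH 6.5. If RecA-free capture is high, repurify the target. If you can't compare, use tails.

## When to keep blunt ends

The advantage is known for targets a few hundred nucleotides long. It isn't established for long or supercoiled targets, other recombinases or bulk reactions.

To study initiation within intact duplex, keep blunt ends, use pH 6.5 (ACES buffer with 290 nM RecA is workable), and budget at least three times as many encounters, since their product fraction is unknown. Otherwise, use two tails.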